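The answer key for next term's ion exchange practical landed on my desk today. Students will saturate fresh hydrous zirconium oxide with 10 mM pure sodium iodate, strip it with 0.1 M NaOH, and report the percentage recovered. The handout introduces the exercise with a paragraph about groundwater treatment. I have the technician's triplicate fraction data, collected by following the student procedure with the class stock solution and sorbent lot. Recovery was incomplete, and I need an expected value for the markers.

My first question is whether the columns I am predicting will be loaded like the ones that were measured. That matters because the iodate that resists alkali is not a constant of the oxide. It shows up after concentrated loading without competitors and mostly disappears when the feed is more dilute and contains sulfate. Carrying either a percentage or a residue per gram from the first case to the second would understate recovery.

Here nothing changes between measurement and prediction. Groundwater appears only in the introduction, and the students will use the technician's solution, sorbent and procedure. Their columns should hold back about as much as the technician's did, so I have no reason to request more runs.

For each replicate, I will multiply the drop from feed to effluent concentration by each fraction's volume and add the products to get the amount bound. I will then divide the total in the alkaline fractions by that amount. The mean goes into the key, with a tolerance based on the replicate spread and some allowance for inexperienced hands.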